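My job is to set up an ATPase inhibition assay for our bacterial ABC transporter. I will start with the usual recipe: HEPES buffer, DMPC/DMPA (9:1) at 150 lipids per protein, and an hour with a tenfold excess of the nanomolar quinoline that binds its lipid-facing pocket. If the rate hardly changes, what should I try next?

I know how much I'm adding, but the target is buried, and whatever surrounds it governs how much arrives. Slow entry can pass for no response. Undamaged leaf hairs stay pale after brief pectin staining, probably because dye seeps slowly into their walls. If my bilayer acts like those walls, I'd wrongly blame the drug stock or the protein.

The hairs just need longer, but I have no evidence that waiting helps here. What is known is that DMPC/DMPA can require about 300 inhibitor molecules per protein where POPE/POPG requires 10, possibly through poorer penetration. So I'll reconstitute in POPE/POPG (4:1) at the same ratio and titrate both from equimolar to at least 300-fold, each against its solvent control. That top dose could damage the bilayer, so I'll adopt the lipids that respond to a small one.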